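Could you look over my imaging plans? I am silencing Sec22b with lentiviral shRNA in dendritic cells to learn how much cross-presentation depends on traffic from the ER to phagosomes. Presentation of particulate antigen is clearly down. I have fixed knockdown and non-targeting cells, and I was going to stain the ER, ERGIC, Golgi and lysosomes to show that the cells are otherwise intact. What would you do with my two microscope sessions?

Make room for storage endosomes, which your panel cannot see. They can nearly vanish after Sec22b knockdown despite normal ER and lysosome staining. Losing their peptide-trimming enzyme, IRAP, is enough to hasten phagosome maturation and impair cross-presentation with ER delivery intact.

1. Stain Sec22b together with IRAP and with syntaxin 6, which shows whether more than the enzyme is missing. Keep LAMP1 as a stable control and GM130 to outline the Golgi.
2. Record at least ten confocal planes, avoiding saturation and keeping settings constant.
3. Graph each cell's mean marker signal against its remaining Sec22b. Strong positive correlations for both endosome markers point to depletion.
4. Syntaxin 6 also sits in the trans-Golgi network, so use sum projections to compare signal per area outside and inside the Golgi between conditions. This helps separate relocation from loss.

If the endosomes are depleted, assay phagosome maturation and phagosomal calnexin separately, preferably beside IRAP-knockout cells. Evidence for the depletion is limited to one hairpin, so see whether resistant Sec22b restores both endosomes and presentation.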